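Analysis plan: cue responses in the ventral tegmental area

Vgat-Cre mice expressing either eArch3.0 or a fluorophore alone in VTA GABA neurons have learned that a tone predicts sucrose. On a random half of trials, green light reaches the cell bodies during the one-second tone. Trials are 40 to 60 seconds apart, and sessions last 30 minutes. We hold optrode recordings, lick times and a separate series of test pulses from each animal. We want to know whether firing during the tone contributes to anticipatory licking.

Opsin choice becomes a concern when these neurons must stay suppressed for minutes. Under continuous light, eArch3.0 inhibition can weaken within a minute, making eNpHR3.0, which can last half an hour at about 10 mW, preferable. Here each illumination lasts one second and is followed by a long dark interval. There is no prolonged pumping, so eArch3.0 is suitable and we will use the standard trial comparison.

1. We will identify responsive units from the test pulses, accepting those whose firing decrease exceeds 95% of the differences generated by shuffling light-on and light-off bins. Using separate pulses keeps selection independent of the task data.

2. We will express each unit's firing during lit tones as a percentage of its firing during unlit tones, and then average within each mouse. Experience with these opsins varies among laboratories, so this step checks suppression in our own animals.

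3. We will inspect firing just after light offset, because any rebound could influence licking. The primary behavioral window will be the tone itself.

4. For every mouse, we will subtract the mean lick rate during unlit tones from that during lit tones. The animal will be the unit of analysis.

5. We will compare these differences between the eArch3.0 and fluorophore groups with a two-sided Welch's t-test, reporting the effect and its 95% confidence interval. We will confirm that both groups received identical power and duration, so that the comparison accounts for heating and visible light.

A change in licking beyond that in controls, accompanied by reduced firing, will be read as evidence that activity during the tone contributes to the response. If licking is unchanged, we will report the effect sizes that the interval excludes at the degree of suppression achieved. Neither outcome calls for a different opsin or a test under half an hour of continuous light.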